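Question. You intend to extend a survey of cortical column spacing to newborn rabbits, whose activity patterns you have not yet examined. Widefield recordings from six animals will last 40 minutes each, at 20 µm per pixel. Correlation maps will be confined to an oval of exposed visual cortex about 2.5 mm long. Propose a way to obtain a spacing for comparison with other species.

Model answer. The task assumes a repeat distance within a small, bounded field. Where that assumption fails, an optimiser still selects its least bad candidate, and similarly shaped fields can make it select much the same one every time.

The oval is such a field. Uniform ferret maps give long but realistic wavelengths, apparently through fitting of the mask's edge. Whether rabbit maps would do so needs checking, but the risk is crediting the species with widely spaced columns on the strength of a craniotomy's shape.

I would first plot correlation against distance, looking for a trough and a second peak, and then fit Morlet wavelets across a range bracketing the expected spacing. Since this fit can look successful without any columns, I would also apply it to each animal's oval filled with a constant. If the analysis removed the mean, I would substitute a smooth, nonperiodic decay with matched noise. A paired test across the six animals would compare real and synthetic wavelengths. Rabbits would enter the species comparison only if those differed and repeating patches were visible.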